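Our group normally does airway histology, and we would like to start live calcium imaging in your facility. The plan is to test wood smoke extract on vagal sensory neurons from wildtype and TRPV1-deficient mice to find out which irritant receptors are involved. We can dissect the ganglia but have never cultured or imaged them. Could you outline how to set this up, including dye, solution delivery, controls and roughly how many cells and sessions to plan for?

I'd use Fura-2 on overnight cultures, comparing genotypes alongside antagonists. Include TRPA1 from the start, because smoke aldehydes such as acrolein make it the leading candidate.

1. Collect both nodose/jugular complexes into cold HBSS. Digest in about 2 mg/mL each of collagenase and dispase for 45 to 60 minutes at 37°C, then triturate gently with fire-polished pipettes.
2. Plate small drops on three or four poly-D-lysine/laminin coverslips per mouse. Allow two hours for attachment before adding DMEM/F12 with 10% serum, and image within 24 hours.
3. Load 2 to 5 µM Fura-2 AM with 0.02% Pluronic for 30 to 45 minutes, then rest for 20. Collect 340/380 nm ratios every two seconds. Fluo-4 works if UV excitation isn't available.
4. Perfuse HEPES-buffered saline at about 2 mL/min. Use one extract batch, frozen in single-use aliquots, and match pH and solvent. Pilot tenfold dilutions and check cell-free fluorescence, since smoke extracts can fluoresce.
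5. Record baseline, vehicle, two minutes of extract, 100 µM mustard oil, 1 µM capsaicin and 50 mM KCl, washing between them. Give each coverslip only one extract exposure.
6. On sister coverslips, preapply 1 µM A-967079 for TRPA1, 1 µM SB-366791 for TRPV1, or both. TRPV1 deletion can weaken TRPA1 responses in dorsal root ganglion neurons, so a smaller knockout response alone doesn't show that smoke activates TRPV1. This varies between agonists and labs and may not hold in vagal neurons, so check by comparing a submaximal TRPA1 stimulus, such as 10 µM mustard oil, between genotypes.
7. Score blind with a fixed threshold, such as 20% above baseline, reporting amplitude and percentage of KCl-responsive neurons.

Expect roughly 30 to 80 usable neurons per coverslip. Budget two or three practice sessions, then six to eight experimental ones with littermates of both genotypes side by side. Aim for a few hundred neurons per condition from five or six independent preparations, which are your replicates.

If yields are low, pool two mice per preparation. Poor survival usually means rough trituration, so ease off on that first.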